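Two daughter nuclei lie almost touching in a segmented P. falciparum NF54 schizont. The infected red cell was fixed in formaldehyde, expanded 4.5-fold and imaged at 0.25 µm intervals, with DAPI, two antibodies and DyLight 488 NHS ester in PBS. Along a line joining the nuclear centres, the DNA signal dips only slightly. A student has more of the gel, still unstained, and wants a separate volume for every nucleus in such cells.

Optical blur spreads each nucleus's signal into the gap, so the DAPI intensity D stays high there. A low threshold joins the pair, while a high one shrinks both.

We therefore need a second signal, N, that is stronger at borders than inside nuclei. For S = D − N, the valley depth becomes:

S(inside) − S(gap) = [D(inside) − D(gap)] + [N(gap) − N(inside)].

Subtraction deepens the valley only when the last bracket is positive. Ester in plain PBS highlights protein-dense structures and does not reliably meet that condition. In 3% BSA/PBS, it delineates nuclear envelopes, along with parasite and red cell membranes. This is an empirical effect, with limited evidence and no known mechanism.

It follows that the student should stain fresh gel with 10 µg/mL ester in 3% BSA/PBS for 2.5 hours, with BSA in the dye bath itself. After imaging, they should calculate S and threshold it automatically, verifying rims, intact interiors and one object per nucleus. Dividing by 4.5³, about 91, converts the DNA-based volumes to their original scale.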